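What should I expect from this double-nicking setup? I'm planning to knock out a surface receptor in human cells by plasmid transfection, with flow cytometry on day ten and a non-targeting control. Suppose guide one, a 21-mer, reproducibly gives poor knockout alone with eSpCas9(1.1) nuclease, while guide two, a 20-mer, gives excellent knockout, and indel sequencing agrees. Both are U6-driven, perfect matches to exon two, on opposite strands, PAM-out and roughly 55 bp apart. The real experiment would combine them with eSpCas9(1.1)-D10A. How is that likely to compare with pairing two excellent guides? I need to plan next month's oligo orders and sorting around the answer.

The obvious prediction is that the weaker guide sets the ceiling, because you need both nicks and a lone nick is usually repaired cleanly. Your PAM-out orientation and spacing suit D10A, and the agreement between flow and sequencing rules out in-frame repair or lingering receptor as the reason guide one looks poor. Its length is the likely culprit, since eSpCas9(1.1) tolerates 5′ extensions badly.

But does that defect carry over to a pair? You measured guide one making a double-strand break unaided. High-fidelity Cas9 variants can still bind sites that they cut poorly, so few indels need not mean little target engagement. With D10A, guide one only has to deliver an HNH cut on one strand, and your nuclease assay would barely have registered such nicks.

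It will also have an excellent complex working about 55 bp away. That is enough room for both proteins to bind, yet close enough for one to disturb a nucleosome and improve access for the other. Guide two can also nick repeatedly after faithful repair, giving a slow partner several chances while the plasmids persist, and day ten flow records the accumulated result. The extension could still cripple HNH activation, but the conditions favour the strong guide compensating for the weak one.

I therefore expect substantially better knockout than guide one's solo result suggests, plausibly approaching that of two excellent guides. I am moderately confident of some rescue and less sure of full parity, since this is an inference from mechanism. Keep the pair and hold off on replacement oligos. Before fixing your sorting time, run one small transfection comparing the pair with each guide alone, all with the nickase, and size the sort from that receptor-negative fraction.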